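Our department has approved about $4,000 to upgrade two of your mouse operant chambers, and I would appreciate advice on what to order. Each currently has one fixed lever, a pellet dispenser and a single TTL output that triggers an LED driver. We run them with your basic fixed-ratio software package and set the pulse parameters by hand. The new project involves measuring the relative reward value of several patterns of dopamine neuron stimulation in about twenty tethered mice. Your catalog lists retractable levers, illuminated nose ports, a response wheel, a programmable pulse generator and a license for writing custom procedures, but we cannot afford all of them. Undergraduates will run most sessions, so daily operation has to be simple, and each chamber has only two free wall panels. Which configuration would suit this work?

I would prioritize the programmable pulse generator and custom procedure license, then add two illuminated nose ports per chamber. Relative value is best measured by letting mice choose between patterns, because fixed-ratio rates often plateau across quite different rewards.

- The generator delivers a different pattern for each response. Each chamber needs an independent channel.
- The license lets you automate pattern assignment, side reversals and logging, so undergraduates need only load a mouse's ID and procedure.
- Two matching ports fill your free panels, are learned quickly and avoid the bias of comparing a lever with a port. Choose shallow ones that clear the implant, and remove or cover the existing lever.

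Before ordering, request a quote confirming that the total fits $4,000, one license covers both chambers, and your interface has enough inputs and outputs. In particular, your single TTL line may need a second line or a serial connection to select patterns.

Skip the wheel. Retractable levers are preferable only if you need to physically withdraw an option between trials. If funds fall short, keep the generator and license and use your existing levers to compare progressive-ratio breakpoints, or press rates with a lockout of about 1 second after each train, since weaker trains may not sustain pressing across the gap. Pilot either approach, because steep ratios or longer waits suppress pressing even for strong trains in some setups.

For the study, test each pattern against one fixed reference, with forced samples of both before free choices. Twenty mice at 30 minutes each will take about six to seven hours daily, including changeovers.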